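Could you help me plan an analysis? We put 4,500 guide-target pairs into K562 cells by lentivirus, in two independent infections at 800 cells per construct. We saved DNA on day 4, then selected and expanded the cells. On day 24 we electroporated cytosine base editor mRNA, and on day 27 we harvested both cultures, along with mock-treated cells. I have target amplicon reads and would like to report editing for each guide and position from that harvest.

Your day 27 harvest is the right material to use.

A date that late is a concern when cells have expressed a cytosine editor constitutively since infection. Measured editing can then decrease, and replicates diverge, from about three weeks, perhaps because cells with little activity have a growth advantage. Such experiments call for a time course and pooling over a stable stretch, provisionally days 10–17.

Your cells first met the editor as mRNA on day 24. They expanded without it, so there were no weeks of selection against its activity. You have an ordinary measurement three days after transient delivery, and you can analyze it in the usual way.

1. Assign reads to constructs, and keep guides with at least 100 reads in each sample you will compare.
2. For each culture, divide C-to-T reads by total reads at every target cytosine. Use protospacer positions 4–8 for an overall summary.
3. Inspect the same positions in the mock-treated cells. Flag targets with substantial apparent editing there, since synthesis or sequencing errors can resemble edits.
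4. Correlate the two cultures at each position. Calculate mean squared differences too, because unequal electroporation could preserve the order of guides while shifting their absolute values.
5. If the cultures agree, merge them by adding their edited counts and adding their total counts. If they disagree, look into delivery and cell recovery first.
6. Sequence guides and targets together from the day 4 DNA. For each guide, find the fraction of reads in which the pairing is correct. Lentiviral recombination breaks some pairs and lowers apparent editing however the editor is delivered.
7. Calculate efficiency as edited reads / (total reads × correctly paired fraction).

Report the values as editing three days after mRNA electroporation, with the dose, read counts and replicate agreement. You do not need to repeat the experiment with earlier harvests.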